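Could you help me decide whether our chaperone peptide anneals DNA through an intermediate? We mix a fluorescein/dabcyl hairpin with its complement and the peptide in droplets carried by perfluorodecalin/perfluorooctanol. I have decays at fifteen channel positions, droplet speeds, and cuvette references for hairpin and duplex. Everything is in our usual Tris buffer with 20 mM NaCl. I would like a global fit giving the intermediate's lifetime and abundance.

Plan to repeat the run with 150 mM NaCl in all aqueous feeds before assigning an intermediate. At low salt, these droplets can alter the hairpin's decay although its cuvette decay is indifferent to salt. Fitting your present curves against cuvette references could turn that mismatch into an extra species.

1. Confirm that the peptide still binds at the higher salt, and predilute it and the DNA before combining them.
2. Compare droplet and cuvette decays of hairpin and duplex, with and without peptide. Support for 150 mM comes from a single system, so go higher if they differ.
3. Verify that equilibrated samples stay unchanged down the channel.
4. Collect the new series, taking reaction time as distance divided by speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, using fixed references whose amplitudes each sum to one.
5. Only if systematic residuals appear transiently, use F = (1−α−β)F_start + β exp(−t/τ) + αF_product. Here α is the product fraction, β the intermediate fraction, and τ its lifetime, shared across curves.
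6. Check against longer stopped-flow traces, because a bright intermediate can masquerade as product.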